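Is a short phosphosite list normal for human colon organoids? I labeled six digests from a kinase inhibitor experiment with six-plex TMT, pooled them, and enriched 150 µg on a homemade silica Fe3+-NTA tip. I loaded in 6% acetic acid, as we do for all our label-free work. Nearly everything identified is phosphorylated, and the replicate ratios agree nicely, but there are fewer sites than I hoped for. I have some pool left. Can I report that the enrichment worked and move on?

That report could blame the organoids for phosphopeptides you lost during loading. A clean eluate shows specificity, but says nothing about how much escaped. Your ratios cannot reveal the loss either, because all six versions of a peptide leave together.

TMT-labeled phosphopeptides tend to pass through Fe3+-NTA under conditions that retain unlabeled ones, and even 6% acetic acid can be too harsh. Changing to TiO2 is no sure escape, as it also loses them. The most useful change is to **load in 0.5% acetic acid**, and you can test it with your leftover pool.

1. Bring 250 µL of glacial acetic acid up to 50 mL with water. Leave out acetonitrile, and expect a pH close to 3.0.
2. Take two equal portions of desalted pool. Dissolve one in this solution and one in your current buffer, and apply them to charged tips equilibrated to match.
3. Wash each with 1% trifluoroacetic acid in 80% acetonitrile, followed by 0.5% acetic acid. Collect the flow-through and washes.
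4. Elute using 200 mM ammonium dihydrogen phosphate, desalt and analyze. Look at identifications, specificity and the precursor areas of peptides found in both.
5. Dry and desalt each tip's collected liquid, then enrich it again under the mild conditions.
6. Calculate E/(E+F) for each peptide, where E is its area in the original eluate and F is its area in the repeat.

This fraction flatters recovery because anything that fails to bind twice goes uncounted. For an absolute value, compare TMT-labeled standards spiked before enrichment with the same standards spiked afterward. Size future experiments as usual input × unlabeled recovery / labeled recovery.

The evidence is limited to setups like yours, and it does not show that 0.5% is the best concentration. Retest if you move to TMTpro or another resin, and do not use this recipe on TiO2.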